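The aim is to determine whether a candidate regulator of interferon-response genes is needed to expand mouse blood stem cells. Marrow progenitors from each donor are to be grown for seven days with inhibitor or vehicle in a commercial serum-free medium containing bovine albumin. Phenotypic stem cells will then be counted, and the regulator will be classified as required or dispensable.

The medium contains albumin, and such cultures differentiate quickly and accumulate inflammatory cytokines that may replace basal interferon signaling. Higher doses may still miss the dependency. We will therefore also treat each donor's cells in low-inflammation polyvinyl alcohol (PVA) medium, setting the dose there. Using absolute stem cell counts, we will calculate R = inhibitor/vehicle and test log(R in PVA) − log(R in albumin medium) against zero. Negative values indicate greater sensitivity in PVA. Because drug binding by albumin could also explain this, we will check target engagement. No regulator will be called dispensable from albumin cultures alone.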